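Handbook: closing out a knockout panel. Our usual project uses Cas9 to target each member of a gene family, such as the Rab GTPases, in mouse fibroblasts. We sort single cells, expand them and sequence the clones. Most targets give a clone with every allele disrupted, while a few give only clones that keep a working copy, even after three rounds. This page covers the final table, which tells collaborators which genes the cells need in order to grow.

1. Enter each target without a null clone as "Undetermined". Calling it "likely essential" overcounts, because a poor guide or awkward locus fails again in every round.
2. Estimate f, the failure rate among targets known to be dispensable, from our own records. Rates from other systems may not transfer.
3. Multiply f by the panel size. If you have about that many failures, all could be technical.
4. Calculate p / [p + (1 − p)f], where p is the expected essential fraction. This is the chance that a failed target is essential, assuming essential genes always fail. Paralogues that cover for each other make p small. With illustrative values of p = 0.05 and f = 0.15, about three quarters of failures are dispensable.
5. Seek verified knockouts elsewhere, then test the rest by conditional deletion, confirming gene loss and comparing growth with uninduced cells. This lets you watch what losing the gene does.
6. Write "Essential" only if verified loss stops proliferation. Keep untested failures out of the essential total, since their cause is unknown.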